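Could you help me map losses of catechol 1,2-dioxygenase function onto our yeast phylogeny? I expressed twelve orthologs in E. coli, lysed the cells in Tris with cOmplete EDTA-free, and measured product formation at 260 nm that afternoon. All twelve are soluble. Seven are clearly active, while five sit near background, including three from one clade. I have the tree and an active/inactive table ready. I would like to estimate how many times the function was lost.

Recode those five as inconclusive before reconstructing anything. Your protease inhibitor cocktail can nearly eliminate this activity, so the tree could end up mapping inhibitor sensitivity. The effect is known from just one yeast enzyme, and relatives may differ, which also means that your seven positives cannot vouch for the buffer.

1. Regrow the clones and divide each fresh pellet. Lyse cold at pH 7.5, with and without cocktail, leaving out EDTA.
2. Assay immediately, since freezing or storing lysate can create further false losses. Use 0.5 mM catechol in 50 mM Tris-HCl, pH 7.5, at 20-25°C. Include an active control and subtract the empty-vector slope at 260 nm.
3. Treat a portion of each cocktail-free extract with your original dose for the original time. Recovery without cocktail, followed by suppression with it, confirms interference. Code those orthologs as functional.
4. Check iron loading, tag position and other substrates for any that stay inactive.

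Then reconstruct ancestral states from the corrected table, entering unresolved candidates as missing data.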